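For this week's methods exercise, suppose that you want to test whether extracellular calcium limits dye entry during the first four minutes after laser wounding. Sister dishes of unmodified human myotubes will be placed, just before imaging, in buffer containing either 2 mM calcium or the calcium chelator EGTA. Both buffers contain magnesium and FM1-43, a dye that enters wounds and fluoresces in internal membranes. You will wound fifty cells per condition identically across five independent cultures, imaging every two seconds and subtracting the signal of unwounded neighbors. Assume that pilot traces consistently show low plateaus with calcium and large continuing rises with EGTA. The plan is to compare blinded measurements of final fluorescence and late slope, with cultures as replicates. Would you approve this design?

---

Let's see what removing calcium does apart from impairing repair, and whether any of it could give us those rising traces. It can loosen adhesion and make intact membranes leakier, including by opening channels that might pass dye. But exposure is brief, magnesium supports attachment, and the unwounded neighbors sit in the same buffer. Uptake that has nothing to do with the wound is therefore measured and subtracted.

Could the dye simply stain better in EGTA? FM1-43 is cationic, so fewer divalent ions could increase its binding to membranes. Magnesium should soften that difference, and the neighbors account for surface staining. More tellingly, a brightness factor would scale a trace without turning a plateau into a continuing rise, and we are measuring late slope as well as final signal.

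The calcium dishes have their own extras. Calcium entry triggers exocytosis, but that exposes more membrane to dye and would tend to work against the observed difference. It can also make a myotube contract and move the wound out of focus. I would expect that to produce jumps or dips, visible in frames taken two seconds apart, whereas the pilots give consistent plateaus. Nor can those plateaus be detector saturation, since the EGTA traces climb well past them.

Perhaps identical laser pulses leave holes that widen more without calcium? They might, but that would be one of the ways calcium limits dye entry. The same goes for local contraction helping to plug the wound. We would need to separate those to claim a particular resealing mechanism, and the question makes no such claim. Likewise, EGTA could gradually drain internal stores, but switching buffers just before imaging keeps that small beside the loss of millimolar calcium at an open wound.

Finally, sister dishes match the groups for differentiation, blinding protects the measurements, and using the five cultures as replicates avoids counting fifty cells as independent experiments. With a large, consistent pilot difference, I'm confident this will answer the question asked. I would approve it as it stands.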